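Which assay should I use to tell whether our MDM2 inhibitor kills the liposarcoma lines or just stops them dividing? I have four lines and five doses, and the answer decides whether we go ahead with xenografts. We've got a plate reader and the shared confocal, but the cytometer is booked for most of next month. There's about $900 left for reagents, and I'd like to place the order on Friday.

Order CellTox Green, a dead-cell dye for your plate reader, which should fit your budget. ATP or MTT assays alone confound death with arrest.

1. Seed about 3,000 cells per well in black, clear-bottom 96-well plates. Run five doses in triplicate, plus vehicle and 1 µM staurosporine.
2. Add dye at dosing and read daily for 72 hours.
3. Lyse and reread to get total signal and the dead fraction. Lyse spare wells at dosing for a baseline.

A rising dead fraction means killing, while flat totals without it mean arrest. Hoechst and propidium iodide on the confocal are a cheaper, more laborious alternative.

Plastic can hide p53-driven death, though perhaps not in liposarcoma. If you see only arrest, check one dose against vehicle in Matrigel, with live/dead staining on the confocal.

Also wash out a duplicate plate and watch regrowth for ten days. Durable arrest can still justify xenografts, so don't cancel for lack of killing alone.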